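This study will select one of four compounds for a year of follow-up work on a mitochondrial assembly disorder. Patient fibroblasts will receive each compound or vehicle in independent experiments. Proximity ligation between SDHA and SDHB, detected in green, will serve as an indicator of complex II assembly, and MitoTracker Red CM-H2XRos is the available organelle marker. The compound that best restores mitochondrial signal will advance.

**Ranking data.** Only coverslips without MitoTracker will contribute counts. Preloading this dye can suppress spot detection, and uptake varies with membrane potential. In stained cells, a compound that restores potential might lose more spots and be wrongly rejected.

**Primary outcome.** Spots will be divided by nuclei in maximum projections of complete stacks, using one threshold derived from dye-free negative controls. Compounds will be ranked against vehicle within each experiment.

**Localization.** Companion coverslips for every arm will receive 500 nM dye for 30 minutes before fixation and join the same assay run. A compound can advance only if single optical sections place its signal in mitochondria.

**Content.** Because potential may vary, mitochondrial area will be measured by immunofluorescence on additional coverslips. Where area changes, mean dye-free spots per cell will also be divided by mean area per cell, to distinguish improved assembly from extra mitochondria.

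**Limits.** The interference is not well characterized, so no correction will be applied. Any use of stained counts would first require identically imaged stained and unstained coverslips showing a small, similar loss in all arms.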